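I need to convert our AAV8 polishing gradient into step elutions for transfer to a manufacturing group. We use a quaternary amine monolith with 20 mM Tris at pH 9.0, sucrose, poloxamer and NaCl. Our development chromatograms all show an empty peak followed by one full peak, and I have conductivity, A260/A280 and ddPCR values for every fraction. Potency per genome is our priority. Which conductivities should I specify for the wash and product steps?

Set those conductivities from a new gradient containing 10 mM MgCl₂. Your full peak may hide capsids with an externalized VP1 N-terminus, which carry the same genome but appear less potent. Magnesium resolves them into a later peak. Steps based on your current traces would collect both populations, and CsCl banding would not separate them afterward.

Add the magnesium to the equilibration, wash and elution buffers, leaving it out of the feed diluent. Do not substitute 2 mM without testing it on AAV8. Run linearly to about 250 mM NaCl, neutralize the fractions promptly, and locate the empty, main and late peaks. Reinject each to verify its position.

Then choose a wash that releases empties and a product step that releases the main peak while leaving the late material bound until the strip. Use elution position, since the late peak can mix empty and full particles and confuse A260/A280. Check the step pool on the magnesium gradient.

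Promise only a modest potency benefit. It is weakly established, so measure it across matched genome doses before transfer.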